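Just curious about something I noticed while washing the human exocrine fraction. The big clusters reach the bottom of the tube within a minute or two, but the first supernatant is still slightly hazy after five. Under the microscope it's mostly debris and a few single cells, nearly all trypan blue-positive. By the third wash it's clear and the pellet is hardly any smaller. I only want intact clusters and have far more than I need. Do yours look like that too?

I don't have preps of my own, but that is just how a healthy exocrine wash should look. Intact clusters settle quickly, while dead single cells and debris stay up and make the haze. A clear third wash with a barely changed pellet means you're removing what you don't want and keeping what you do.

There's nothing worth recovering from the supernatant, so discard it, stop at three washes and go ahead with plating. Swirl before taking each aliquot with a wide-bore pipette, since clusters that settle that fast can leave you with uneven wells.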